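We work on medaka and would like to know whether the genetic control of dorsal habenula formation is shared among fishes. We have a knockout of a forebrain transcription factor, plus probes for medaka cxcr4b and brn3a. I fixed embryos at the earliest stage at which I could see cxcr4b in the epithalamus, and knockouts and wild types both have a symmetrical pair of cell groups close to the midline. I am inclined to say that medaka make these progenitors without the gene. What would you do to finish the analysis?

First find out what those cells are. In zebrafish, the symmetrical cxcr4b pair seen at 28 hpf is mainly pineal projection neurons, and it can remain in mutants that lack habenular progenitors. Habenular expression is then undetectable or just emerging on the left. Your earliest visible signal could likewise be pineal.

Zebrafish are better scored at about 36 hpf, with confirmation at 48 hpf. Those times come from limited material at 28.5°C and will not transfer to medaka, so establish your own.

1. Stain a series of wild-type stages, starting with your present one. Combine fluorescent cxcr4b detection with HuC/D antibody and a nuclear counterstain, and acquire confocal stacks from the dorsal side.
2. Mark the border of the pineal in each stack. Rely on tissue architecture, because HuC/D recognises pineal and habenular neurons alike. See whether your early pair falls within it.
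3. Choose a stage when essentially every wild type has strong cxcr4b in both habenulae, outside that border. This is the decisive choice. If no such stage exists, you need another progenitor marker for medaka.
4. Compare knockouts and siblings at that morphological stage, keeping separate left and right scores.
5. Find when wild-type habenular neurons clearly express brn3a, and examine knockouts then, taking care not to include tectum.
6. Where staining is diminished, count nuclei to separate fewer cells from fainter cells. Look at the medaka counterparts of pax6a, neurog1 and neurod4, where available, within the habenular territory itself, since widespread expression can mask a local gap.
7. Check retinal cxcr4b, tectal brn3a and pineal HuC/D as internal controls, after validating them in wild types. Bear in mind that your knockout might also affect the pineal.

Losing both habenular markers would point to an early progenitor defect, although further stages and cell death assays would be needed to explain it. Intact habenular cxcr4b with weak brn3a would suggest a later requirement. Until then, your images show retained epithalamic expression and leave the gene's role in dorsal habenular progenitors unresolved.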